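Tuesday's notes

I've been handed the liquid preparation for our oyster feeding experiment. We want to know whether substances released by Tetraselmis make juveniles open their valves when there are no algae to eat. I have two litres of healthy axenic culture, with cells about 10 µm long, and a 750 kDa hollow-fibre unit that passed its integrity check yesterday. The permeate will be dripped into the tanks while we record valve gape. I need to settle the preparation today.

I should use the 750 kDa unit as planned, pumping gently to avoid breaking cells. I would hesitate if I were removing something like OsHV-1, because a few percent of that virus can cross such a membrane and still kill injected oysters. Then I would have to select the cutoff by testing permeate infectivity. But my culture contains only algae, hundreds of times wider than the pores, and ordinary variation in pore size cannot let them through. I'll do the routine microscope check and filter fresh medium as the control.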